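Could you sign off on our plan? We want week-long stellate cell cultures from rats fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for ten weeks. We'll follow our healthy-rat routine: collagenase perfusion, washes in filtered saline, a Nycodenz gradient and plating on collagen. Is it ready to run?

You are moving a routine from healthy donors to sick ones. Clean handling only keeps microbes from getting in, so any that disease has let into an organ travel with its cells.

Mouse liver preparations on this diet can be consistently contaminated while chow ones stay clean, probably by gut bacteria already in the liver. In rats that is only a suspicion, but it could cost you every plate.

Run one diet rat, one chow rat and a buffer-only well first, inspecting daily. Growth in the diet culture alone implicates the tissue. In that case, borrow the mouse regimen: penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in every buffer from digestion onward, with antibiotics in the medium too. Look also for fragile, droplet-rich cells that autofluoresce green. In mice these appear to be stellate cells, so stain for desmin and macrophage markers before discarding any.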